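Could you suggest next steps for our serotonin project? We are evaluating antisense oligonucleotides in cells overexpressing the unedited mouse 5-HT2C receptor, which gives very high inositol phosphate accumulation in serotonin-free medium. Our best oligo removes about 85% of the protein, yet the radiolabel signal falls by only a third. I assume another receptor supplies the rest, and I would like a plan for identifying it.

First test whether the remaining 5-HT2C supplies it. A highly constitutive receptor can have so much spare capacity that a small remnant sustains most of the output, probably by nearly saturating a downstream step.

1. Assay matched receptor-negative cells, or cells carrying a coupling-defective version, beside your knockdown. This is the deciding comparison. If the residual signal disappears, it depends on 5-HT2C and you can drop the search.
2. Titrate the oligo, measuring the protein fraction R against diluted control lysate.
3. Normalize counts to total incorporated label, subtract the receptor-negative value, and express each result as a fraction S of the similarly corrected untreated value.
4. Fit S = R(1 + K)/(R + K), with K being the relative expression at half the plateau. A trial K of 0.1 predicts that 15% of the protein leaves about two thirds of the signal, much as you describe.

That trial value comes from sparse US28 evidence, so rely on your own fit. Meanwhile, judge oligos by signaling as well as by band intensity.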